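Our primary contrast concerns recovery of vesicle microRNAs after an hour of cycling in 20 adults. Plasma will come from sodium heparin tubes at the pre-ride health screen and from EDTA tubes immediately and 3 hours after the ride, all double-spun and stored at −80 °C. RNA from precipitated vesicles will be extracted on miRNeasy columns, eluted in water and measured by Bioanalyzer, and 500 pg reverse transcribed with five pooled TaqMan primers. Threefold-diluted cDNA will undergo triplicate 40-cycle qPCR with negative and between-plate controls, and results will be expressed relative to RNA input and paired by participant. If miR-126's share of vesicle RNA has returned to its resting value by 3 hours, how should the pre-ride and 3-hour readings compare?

It helps to follow one miR-126 molecule from each tube. Both sit protected inside vesicles through the spins and freezing, and both should reach extraction intact. The 3-hour molecule is surrounded by EDTA, which is small and washes away. The pre-ride molecule is surrounded by heparin, a long, negatively charged chain that behaves much like RNA. Some heparin comes down with the precipitated vesicles, follows the RNA through extraction and the silica column, and elutes beside it.

At reverse transcription, the 3-hour molecule meets a free enzyme and is copied. The pre-ride molecule has to compete with heparin for that enzyme, and any cDNA it yields faces the same competition for the polymerase. Losing just one cycle would mimic a twofold change, and heparin carryover can cost several cycles or prevent amplification altogether. Diluting the cDNA threefold may ease PCR inhibition, but it cannot restore copies that were never made.

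Ordinary efficiency variation at 500 pg would mostly add scatter without favouring a time point. Heparin, however, affects every baseline and no recovery sample, so pairing preserves the bias. Normalising to RNA input does not measure how well that RNA was copied, and your negative and between-plate controls will look fine because they do not share the inhibitor.

Even with complete recovery, you should expect the pre-ride samples to give later Cts and lower apparent miR-126, with some possibly undetectable. The 3-hour samples will look elevated, falsely suggesting that recovery is incomplete. Collect the resting sample into the same EDTA tubes as the others. If the blood is already banked, treat RNA from all time points with heparinase I before reverse transcription, then confirm that a synthetic RNA spiked into each eluate gives matching Cts. A few resting draws split between both tube types would show whether any tube difference remains, including from platelet vesicles, which carry miR-126.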